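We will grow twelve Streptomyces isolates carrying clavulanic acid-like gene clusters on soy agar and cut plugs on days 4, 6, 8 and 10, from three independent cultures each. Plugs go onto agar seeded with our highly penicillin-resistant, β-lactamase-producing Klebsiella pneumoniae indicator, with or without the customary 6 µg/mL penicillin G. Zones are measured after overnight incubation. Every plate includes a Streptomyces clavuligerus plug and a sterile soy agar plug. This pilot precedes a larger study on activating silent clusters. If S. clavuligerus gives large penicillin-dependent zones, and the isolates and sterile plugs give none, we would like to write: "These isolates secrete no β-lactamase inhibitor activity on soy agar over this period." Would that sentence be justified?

A zone here means that something left the plug, diffused through agar, reached the Klebsiella periplasm and disabled enough β-lactamase for 6 µg/mL penicillin G to stop growth. The penicillin-free plates would expose ordinary antibiotics, and the sterile plugs cover the medium. Since the proposed claim is negative, though, I mainly need to know whether an inhibitor could be present and leave no zone.

Timing could hide an unstable product, but four sampling days and three cultures give reasonable coverage. Silent clusters are no objection either, because the sentence is limited to soy agar over this period.

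Sensitivity is harder to dismiss. The indicator is highly resistant, and penicillin G crosses its outer membrane poorly. At only 6 µg/mL, I expect that most of the enzyme must be inhibited before growth stops. A modest producer could lower the inhibitory penicillin concentration from, say, 500 to 50 µg/mL and still leave an intact lawn. That would be tenfold sensitization recorded as nothing.

Does S. clavuligerus settle this? Its large zones would show that the assay detects a proficient producer of clavulanic acid. They would not show whether a tenth or a hundredth of that output is detectable, since zones vanish below a threshold. Weak production is quite plausible for these isolates, and mistaking it for silence would give the activation study the wrong baseline.

I also can't assume that related clusters make the same molecule. An inhibitor that enters Klebsiella poorly, or targets another β-lactamase class, could be abundant and invisible. More penicillin should help reveal weak producers, but would not close that gap, so the wording must remain tied to this indicator.

I would therefore not write the proposed sentence. Before the pilot, I would test a clavulanate dilution series at 6 µg/mL penicillin and several higher concentrations, then run the plugs at the most sensitive concentration that still supports an even lawn. If they remain negative, I would write: "No penicillin-potentiating activity against this K. pneumoniae indicator was detected in soy agar plugs on days 4, 6, 8 or 10, using X µg/mL penicillin G, with a detection limit of Y µg clavulanate per plug."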